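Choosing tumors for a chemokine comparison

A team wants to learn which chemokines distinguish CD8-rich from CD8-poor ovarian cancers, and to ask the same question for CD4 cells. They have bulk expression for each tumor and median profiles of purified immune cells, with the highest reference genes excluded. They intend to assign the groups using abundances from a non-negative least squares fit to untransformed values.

Bulk RNA is a sum over cells, so gene g has expression Y_g = Σ_c f_c X_gc + e_g. Here X holds the references, f the abundances, and e everything unmodeled, including cancer cell transcription. The fit minimizes Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0.

Similar references determine the T cell total much better than its division. Hold that total and the other coefficients fixed, and define d_g = X_g,CD8 − X_g,CD4. Until a coefficient reaches zero, the unmodeled expression moves the CD8 estimate by

δ = Σ_g d_g e_g / Σ_g d_g²,

and the CD4 estimate by −δ. Similarity makes the denominator small, so one enormous e_g can drive the estimates apart and misassign tumors to groups. Filtering on X cannot reveal a large e_g, so we must look at Y.

Accordingly, if the estimates correlate at r ≤ -0.3, form S, the union of each tumor's highest-expressed remaining signature gene. Eliminate S from X and every Y, solve again, and iterate until r > -0.3. Only then assign groups and compare chemokines. Merge the subsets if iteration fails or consumes their markers.

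Report S from each round and both correlations. The cutoff is not derived and does not guarantee accuracy, so test the groups against stained tissue.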